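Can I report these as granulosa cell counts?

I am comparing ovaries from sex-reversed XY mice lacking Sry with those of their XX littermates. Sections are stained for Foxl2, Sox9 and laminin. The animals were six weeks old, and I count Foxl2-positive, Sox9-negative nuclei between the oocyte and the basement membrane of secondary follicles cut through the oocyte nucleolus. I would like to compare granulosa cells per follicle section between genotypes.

Your nuclei lie inside growing follicles, around an oocyte, and that position establishes them as granulosa cells. Foxl2 counts become misleading in fetal gonads undergoing sex reversal, where Pax8-low supporting-like cells can also express Foxl2 and there are no follicles to show which cell is which. Your laminin outline settles that question, so you need neither a Pax8 stain nor sequencing. Go ahead and report them as granulosa cells. Score blind to genotype, compare follicles at the same stage, and treat each mouse as one replicate.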